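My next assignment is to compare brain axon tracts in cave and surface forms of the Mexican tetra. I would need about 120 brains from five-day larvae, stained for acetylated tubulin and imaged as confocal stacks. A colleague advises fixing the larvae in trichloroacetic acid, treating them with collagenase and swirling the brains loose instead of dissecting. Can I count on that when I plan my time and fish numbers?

I can't budget on it yet, but it deserves a trial. In zebrafish, the treatment can release intact brains, and at four days they show detailed axons with this antibody. No yield has been established, and tetras are a different species. Still, the alternative is 120 laborious dissections.

I'll use about ten spares, including both forms. After anesthesia they'll spend the night at 4°C in 2% trichloroacetic acid in PBST (PBS containing 1% Triton X-100). Then I'll wash them and rock them for 10–20 minutes in 1 mg/mL collagenase in PBS, stopping with PBST washes when they begin to come apart or time runs out. A gentle swirl in a dish will show how many whole brains I get. Those will be stained next to a few siblings dissected in my normal fixative.

Broken brains mean trying a shorter digest, and stuck brains a longer one. If either form keeps its tracts only with dissection, I'll dissect both. If both give enough well-stained brains, I'll set fish numbers from my recovery and digest the lot.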